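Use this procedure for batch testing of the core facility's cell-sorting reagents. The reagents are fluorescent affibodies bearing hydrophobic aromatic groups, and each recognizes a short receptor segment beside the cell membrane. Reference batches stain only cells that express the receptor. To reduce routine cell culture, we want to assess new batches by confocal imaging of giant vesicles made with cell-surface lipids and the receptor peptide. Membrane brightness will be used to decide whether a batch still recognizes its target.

Proteins with aromatic attachments can bind a naked bilayer even when they ignore antigen-negative cells, whose glycocalyx probably shields them. An inactive batch could therefore give bright vesicles and pass. Realistic lipids do not solve this, since cholesterol and phosphatidylethanolamine increase the sticking, although sphingomyelin and phosphatidylserine lessen it.

1. Give the vesicles a hydrated coat to imitate the cell's. The default is 38.8 mol% POPC, 38.8 mol% cholesterol, 19.4 mol% sphingomyelin and 3 mol% DSPE-PEG2000. Substitute lipid dye for a little POPC to locate the membrane.

2. Calibrate the coat without peptide, so that any signal is nonspecific. Cover 0 to 5 mol% PEG-lipid while holding the other lipids at 2:2:1. Challenge with the stickiest reagent at working strength, for instance 250 nM for 15 minutes.

3. Record equatorial membrane intensity divided by background for no fewer than 20 vesicles per condition, because vesicles vary. A reading of 1 means no binding was detected.

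4. Fix PEG at the minimum that makes the conjugate read at the unmodified affibody's background. Every pass decision depends on this step. Recalibrate whenever the lipids change.

5. Introduce anchored peptide while the lipids are still in organic solvent, starting at one molecule per 250 lipids, so that it incorporates during electroformation.

6. Assay each batch and its unmodified counterpart on coated vesicles with the epitope, without it, and with its key residues replaced by alanine. Require signal from the intact epitope alone, since that demonstrates recognition.

7. Run a positive control of epitope in coated POPC, starting from 5 mol% PEG-lipid. Unmodified protein may bind only here, probably because cholesterol-rich membranes hinder access, so that pattern alone does not condemn the vesicles.

8. Validate against receptor-positive and receptor-negative cells before routine use. The amounts come from one Fab, and affinities need not match those on cells. Leave PEG out if the purpose is to measure intrinsic lipid affinity.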